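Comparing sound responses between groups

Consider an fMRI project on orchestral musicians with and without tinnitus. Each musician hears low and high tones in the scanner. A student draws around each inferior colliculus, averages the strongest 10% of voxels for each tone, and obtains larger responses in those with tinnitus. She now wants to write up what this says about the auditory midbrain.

Announcing hyperactivity now could mistake a measurement choice for biology. Such an increase can vanish with a template outline and fixed voxels. The outline appears most influential and can affect patients more than controls.

Cross blinded drawings and a common template with two selection rules: the top 10% per tone, and the top 10% from one all-tones F-test. Under each rule, compare drawn minus template amplitudes between groups. Report the increase as method-dependent unless its direction and approximate size hold across outlines. Evidence remains sparse, and neither outline is known to be more accurate.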